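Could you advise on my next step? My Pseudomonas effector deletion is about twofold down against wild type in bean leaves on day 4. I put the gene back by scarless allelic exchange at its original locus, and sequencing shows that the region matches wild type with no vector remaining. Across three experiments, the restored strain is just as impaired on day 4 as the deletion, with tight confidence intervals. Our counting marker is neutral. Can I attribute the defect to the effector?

Attributing the defect to the effector would probably blame the wrong gene, because the defect survives an exact repair.

An early negative result deserves caution when the gene is supplied on a plasmid. Rescue can then lag until late in the population plateau, possibly because dosage or expression is altered. Your gene is back in its original position, at its original copy number and under its normal control. If the deletion were the only relevant change, this strain would be wild type and should compete normally on day 4. You have no need to wait two weeks.

Finish the usual analysis. Divide each leaf's test/wild-type ratio by its inoculum ratio, take logarithms, and compare the restored strain with both the deletion and zero. Report the intervals and state that repair did not restore fitness.

Then sequence the deletion, restored and parental genomes to look for a secondary change. Rebuild the deletion independently from fresh parental stock, and test those isolates on day 4. If they compete normally, the original phenotype came from the strain background.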